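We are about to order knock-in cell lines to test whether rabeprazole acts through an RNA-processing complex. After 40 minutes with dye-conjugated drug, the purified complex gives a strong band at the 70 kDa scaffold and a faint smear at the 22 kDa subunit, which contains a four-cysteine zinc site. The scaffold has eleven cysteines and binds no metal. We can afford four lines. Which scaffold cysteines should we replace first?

Hold the order until you know the scaffold reacts directly. The drug forms an exchangeable disulfide, and your pattern could arise from capture at the zinc site followed by handover to scaffold thiols. You might spend all four lines on secondary acceptors.

First, relabel with N-ethylmaleimide (NEM) blocking those acceptors throughout, since adding it at the end is too late. Zinc ligands mostly withstand NEM and still take up the drug. In reductant-free, chelator-free buffer at pH 7.5, mix equal volumes of 0.2 mg/mL complex and fresh 40 mM NEM. After 10 minutes at room temperature, add one more volume of 3 µM probe. Give it 2.5 minutes, then add non-reducing loading buffer.

This approach has little validation across proteins, so also examine 0, 1, 10 and 50 mM NEM.

If the small subunit sharpens as the scaffold dims, mutate its zinc ligands individually in recombinant protein. Test several, because one may be unnecessary for labelling. Base your lines on variants that lose the signal but still fold and assemble.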